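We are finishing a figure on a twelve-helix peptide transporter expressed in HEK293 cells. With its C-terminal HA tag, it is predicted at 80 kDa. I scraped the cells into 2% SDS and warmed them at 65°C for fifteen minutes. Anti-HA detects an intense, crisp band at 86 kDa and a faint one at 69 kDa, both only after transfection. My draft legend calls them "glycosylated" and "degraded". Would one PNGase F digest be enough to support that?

It would not, because both labels could be wrong even if the upper band shifts. The 69 kDa band may be your intact, glycosylated monomer, running fast because its helices bind SDS unusually. The 86 kDa band may be an aggregate made during lysis, with its glycans still attached. SDS extraction at 65°C can drive most of a transporter into such a band, which need not smear or run at twice the monomer's size.

Begin by preparing matched dishes in two ways.

1. Process one dish exactly as before. Freeze-thaw the cells from the other with protease inhibitors, then collect membranes at 100,000 g for 30 minutes at 4°C.
2. Solubilize those membranes overnight at 4°C in buffered saline containing 1% dodecyl maltoside and inhibitors. Repeat the spin and save the supernatant.
3. Mix some with reducing SDS sample buffer and let it stand overnight at room temperature, with no heating.
4. Blot both preparations together. If 69 kDa dominates the gentle lane and gives way to 86 kDa in the heated lane, the upper band is probably an aggregate, and your monomer cutoff lies between them. Your legend depends mostly on this result. An unchanged 86 kDa band may be a real modified form.
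5. Since that comparison changes both detergent and temperature, also incubate the mild extract at 37°C, sampling from 0 to 2.5 hours. An aggregate should accumulate, although this will not reveal its composition.
6. Now run PNGase F and Endo H digests on gentle extract denatured at 37°C. Add an enzyme-free tube to reveal aggregation during digestion.
7. Verify the proposed monomer with an N-terminal antibody alongside anti-HA, or by mass spectrometry. A smaller band detected mainly from one end may really be a fragment. Include endogenous transporter if available.

Meanwhile, mark the assignments as putative and put the lysis conditions in the legend.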